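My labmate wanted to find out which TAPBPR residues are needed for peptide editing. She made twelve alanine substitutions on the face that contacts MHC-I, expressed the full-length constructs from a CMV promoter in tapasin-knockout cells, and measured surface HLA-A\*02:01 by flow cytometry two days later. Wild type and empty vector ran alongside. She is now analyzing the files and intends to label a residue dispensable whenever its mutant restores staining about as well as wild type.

These files cannot show that a residue is dispensable for editing. TAPBPR with its own transmembrane domain and tail stays mostly in the ER and Golgi, where it probably helps partly folded MHC-I through more permissive contacts. Even TN6, an interface mutant that has lost binding to folded MHC-I, rescues HLA-A\*02:01 effectively in this format. An alanine mutant that cannot edit could do the same.

She should keep the data as a measure of intracellular chaperoning and repeat the panel as follows.

1. Join each luminal domain to the HLA-G transmembrane domain, which lets it reach the surface and makes rescue depend on engaging folded MHC-I.
2. Run empty vector, plus wild type and TN6 in both formats.
3. Convert fluorescence to (mutant − vector)/(wild type − vector), using the matching wild type. Native TN6 should score high and chimeric TN6 near zero. If the latter still rescues, she cannot read the signal as editing.
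4. Stain for total and surface TAPBPR before interpreting any loss of rescue.

Residues that then appear important deserve a peptide exchange assay with purified ectodomains.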